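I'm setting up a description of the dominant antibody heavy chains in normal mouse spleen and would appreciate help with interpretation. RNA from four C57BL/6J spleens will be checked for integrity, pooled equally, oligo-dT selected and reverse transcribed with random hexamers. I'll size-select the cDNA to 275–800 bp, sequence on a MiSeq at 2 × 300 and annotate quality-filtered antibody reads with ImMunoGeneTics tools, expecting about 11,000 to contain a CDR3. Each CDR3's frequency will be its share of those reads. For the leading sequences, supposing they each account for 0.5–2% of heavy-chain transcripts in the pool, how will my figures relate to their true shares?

Let's imagine that the RNA was intact and the reads were good, yet our leading frequencies turned out wrong. We would need a step that favoured one heavy chain over another without showing in those checks. The usual suspect is amplification with V-specific primers, but we have none. Oligo-dT selects on a shared tail, and random hexamers prime all along the transcript.

So we work back to whether each CDR3 has the same chance of being read in full. Hexamer priming has sequence preferences, and a longer CDR3 fits completely into slightly fewer fragments. However, mouse heavy-chain CDR3s are mostly about 30–45 bases long, against fragments of 275–800 bases and reads of 300. They also sit at similar distances from the poly(A) tail, with modest differences between isotypes. To turn a true 2% into 0.5%, we would need a fourfold bias, whereas these effects are more plausibly, as a rough estimate, a few percent to a few tens of percent.

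We might also worry that a few plasma cells supply much of the RNA, or that one mouse supplies a leading clone. Both are quite possible, but those transcripts really are in the pool. This would mislead us only if we described the figures as B-cell frequencies or as typical of every mouse.

That leaves counting. With 11,000 heavy-chain CDR3 reads, a 0.5% sequence gives about 55 reads and a 2% sequence about 220, with relative standard errors of roughly 13% and 7%.

We should therefore expect your figures to approximate the true transcript shares, without a large systematic distortion. Counting only heavy chains, and each read pair once, sampling alone puts a true 0.5% at about 0.37–0.63% and a true 2% at about 1.7–2.3%, 95% of the time. The dominant sequences will stand out, although close neighbours may swap ranks.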